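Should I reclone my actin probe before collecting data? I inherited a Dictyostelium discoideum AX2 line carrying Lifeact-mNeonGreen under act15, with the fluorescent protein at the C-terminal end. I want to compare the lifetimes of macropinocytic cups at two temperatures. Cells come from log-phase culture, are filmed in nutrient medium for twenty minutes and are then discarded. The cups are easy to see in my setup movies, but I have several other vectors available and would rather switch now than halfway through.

Keep the construct you have and start filming. The reason to reclone would be imaging multicellular development. When mNeonGreen ends a fusion, its free C-terminus is associated with losing much of the signal by the slug stage. For that work, you would place mNeonGreen ahead of Lifeact, or choose Achilles if the fluorophore had to be last.

Your cells come from log phase and stay in nutrient medium, so they never get near that stage. Lifeact works in either orientation during growth.

Use the same illumination and frame interval at both temperatures, and let each dish equilibrate before recording. Choose moderately expressing cells, since abundant Lifeact can disturb actin. Time each cup from its first appearance to closure, summarize by cell, and repeat on separate days with independent cultures.

Reports of the developmental fading vary from lab to lab. If you ever move on to slugs, check it yourself by comparing their brightness with that of growing cells, alongside a matched Achilles control.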